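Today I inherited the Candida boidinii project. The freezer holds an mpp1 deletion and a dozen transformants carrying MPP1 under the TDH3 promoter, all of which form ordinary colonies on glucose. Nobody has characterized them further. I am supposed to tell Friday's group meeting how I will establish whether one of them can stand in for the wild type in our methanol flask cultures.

A quick verdict would call these strains complemented because they grow on glucose, where Mpp1 is not needed. On methanol, native expression surges while TDH3-driven supply can fall. Too little activator weakens both alcohol oxidase, which makes formaldehyde, and DAS, which consumes it. I should expect no growth from one copy, and even three may grow slowly. Dosage is therefore my main variable.

1. I will verify copy numbers and assemble strains with one, two and three copies. My control will be the deletion complemented with one native-promoter copy. That needs verifying too, since surplus MPP1 can lower target transcripts and raise formaldehyde in this species.
2. I will measure MPP1, alcohol oxidase, DAS and FLD1 transcripts before the shift and hourly for four hours, normalizing to ACT1 and using the glucose-grown control as the calibrator throughout. A lead at one hour may vanish later.
3. I will compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol. Control alcohol oxidase and DAS should peak near 0.1%. Added copies can bring back growth without bringing back this pattern.
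4. I will allow several days for growth curves, with a pilot to set each strain's later sampling times.
5. Alongside growth, I will mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM formaldehyde standards, diluting as needed. A short peak is normal, persistence suggests imbalance, and none in a stalled culture suggests little methanol oxidation.
6. I will choose the lowest dosage matching control growth and clearance. If none qualifies, or we need the concentration response, we keep the native promoter.

These expectations rest on few strains in batch culture, so I must measure our own defect. If formaldehyde lingers, I can call it a plausible cause of slow growth, but not a proven one.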